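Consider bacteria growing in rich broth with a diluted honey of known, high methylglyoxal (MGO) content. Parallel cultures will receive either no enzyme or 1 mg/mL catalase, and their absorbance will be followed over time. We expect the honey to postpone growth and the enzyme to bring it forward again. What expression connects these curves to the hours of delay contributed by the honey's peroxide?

Start with the measurement. Inoculate at 1,000 CFU/mL and read at 595 nm hourly for 24 hours. Delayed cultures usually attain normal density, so define delay as the extra time needed to reach 10% of maximal absorbance, relative to the corresponding honey-free control. Use doses that permit growth.

Suppose that delays add. The honey's delay is then P + M + S, where P comes from its peroxide, M from MGO, and S from sugar and everything else. Catalase removes P, along with some amount R of the MGO delay. The observed shortening is therefore

U = P + R.

The usual reading, P = U, requires R to be zero. Yet 1 mg/mL catalase usually removes part of the delay caused by reagent MGO in broth. Whether it does so within honey is not established, so U is an upper estimate. A catalase-only control has no M and tells us nothing about R.

To gauge R, we need MGO without honey. For each honey dilution from 1 to 32% w/v, prepare

MGO in mg/L = honey percentage × honey MGO in mg/kg ÷ 100.

Replicate both series with and without catalase, beside untreated, catalase-only and sugar-only controls. Let Q be the hours catalase removes from the matched MGO delay. If Q is within replicate scatter, nothing needs subtracting.

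Otherwise, Q shows a rescue without identifying its cause. Catalase might bind MGO, which is untested, or clear peroxide from the stock or the culture. Depending on the cause, all, some or none of Q might carry over to honey. Letting R run from zero to Q, and excluding negative contributions, gives

max(0, U − Q) ≤ P ≤ U.

These limits rest on additivity and on reagent MGO mimicking MGO in honey, although manuka potency does not strictly follow MGO content. The range is thus an unvalidated correction, and the first to try. Report it at each usable dose, with Q alongside and U marked as the upper estimate.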